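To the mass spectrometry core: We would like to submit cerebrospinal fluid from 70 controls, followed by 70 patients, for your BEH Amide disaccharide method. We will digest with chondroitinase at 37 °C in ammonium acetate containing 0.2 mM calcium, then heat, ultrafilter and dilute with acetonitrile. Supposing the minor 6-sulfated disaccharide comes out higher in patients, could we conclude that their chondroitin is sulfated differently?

Your cleanup removes large molecules, so every small component of the reaction will reach our column. If any of them gradually changes a shared piece of equipment, early and late samples get measured under different conditions, and run order can pass for biology.

The component we would suspect is calcium. One laboratory reports rapid loss of BEH Amide separation with digests like these, although calcium's responsibility is unproven. Your patients would run last, when the abundant 4-sulfated isomer is most likely to spill into the 6-sulfated peak. An increase could therefore appear with no difference in sulfation, and we couldn't support your conclusion.

Please add EDTA to 2.5 mM after digestion, in calibrators and blanks as well as samples. Heat is enough to stop the enzyme, but the EDTA is there for the column. Then heat at 95 °C for 10 minutes, centrifuge, and filter through 30 kDa regenerated cellulose, avoiding polyethersulfone and polypropylene plates, which can shed PEG-like polymers. We will intermix the groups and inject a pooled control throughout. A patient difference will be credible if that EDTA-treated pool keeps its isomers resolved to the end.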